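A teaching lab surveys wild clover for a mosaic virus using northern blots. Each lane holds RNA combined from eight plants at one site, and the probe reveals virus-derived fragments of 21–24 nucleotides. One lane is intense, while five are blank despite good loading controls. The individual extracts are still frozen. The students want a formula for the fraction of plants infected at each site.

Test individual extracts by RT-PCR, including those behind blank lanes. The reason follows from how a band forms.

Let plant i contain virus amount vᵢ, with silencing yielding sᵢ small RNAs per unit of virus. For eight equal contributions:

Signal ∝ (v₁s₁ + … + v₈s₈)/8.

Signal counts infections only if vs is similar among infected plants, yet it can differ by orders of magnitude. Eight weak producers can remain invisible, so the intense lane sets no detection limit for its neighbours. Therefore, use prevalence = RT-PCR-positive plants/plants tested, with a binomial interval.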